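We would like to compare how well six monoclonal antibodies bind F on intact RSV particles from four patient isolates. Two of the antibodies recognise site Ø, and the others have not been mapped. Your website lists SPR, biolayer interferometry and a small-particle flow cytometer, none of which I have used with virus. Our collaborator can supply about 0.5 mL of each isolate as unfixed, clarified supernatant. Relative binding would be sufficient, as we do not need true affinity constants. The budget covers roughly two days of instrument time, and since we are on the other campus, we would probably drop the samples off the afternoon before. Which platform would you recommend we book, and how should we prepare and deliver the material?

I'd book biolayer interferometry, which handles 24 combinations comfortably and has no fluidics to clog. First confirm that the facility accepts infectious RSV at containment level 2, since fixation can distort site Ø.

Load antibodies onto Fc capture sensors at about 10 µg/mL, then dip into virus for 20 to 30 minutes. Pilot a 1:5 dilution, as standard wells take 200 µL. Include an isotype control, uninfected supernatant and palivizumab for normalising between isolates. Rankings will reflect avidity. If signals are weak, use day two for flow cytometry with directly labelled antibodies.

Ideally, deliver freshly harvested, unfiltered supernatant at about 20°C that morning, because storage can cost you prefusion F. Avoid overnight refrigeration or wet ice, as some isolates lose much of site Ø after a day at 4°C while palivizumab binding looks normal. If it must wait, hold it at 20°C and check site Ø binding against fresh material. If it is already frozen, bring it on dry ice the afternoon before and thaw just before use.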